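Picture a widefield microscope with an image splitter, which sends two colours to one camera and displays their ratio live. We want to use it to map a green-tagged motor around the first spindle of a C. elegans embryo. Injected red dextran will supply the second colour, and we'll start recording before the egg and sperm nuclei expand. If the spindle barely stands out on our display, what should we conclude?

We can conclude very little, because the display divides by something that moves. In these embryos, dextran piles up around the spindle once the nuclear envelopes open, pulling the ratio down whichever camera we use.

So save the raw green images. Correct background and bleaching, and divide spindle brightness by embryo brightness before nuclear expansion. Separately, compare spindle-to-cytoplasm ratios for the motor and free GFP. A live display needs a tracer verified against a free fluorescent protein, and polyethylene glycol, though unproven, is the one to try first. Today, we switch the ratio off.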